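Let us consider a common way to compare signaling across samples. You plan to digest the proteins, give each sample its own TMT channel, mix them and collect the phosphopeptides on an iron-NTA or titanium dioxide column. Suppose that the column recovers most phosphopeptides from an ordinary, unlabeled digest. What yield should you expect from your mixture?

Measure the yield with labeled material, by comparing tagged phosphopeptide standards added before and after enrichment. Be prepared for a lower figure. TMT-labeled phosphopeptides can pass through both resins, probably because the tag weakens retention. A pure eluate says nothing about what ran through, and ratios can survive because the channels disappear together.

If iron-NTA is losing them, start by trying a 0.5% acetic acid load, with the column equilibrated in that acid at pH 3.0. Compare it directly with your usual buffer, and change over if recovery improves with acceptable specificity.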